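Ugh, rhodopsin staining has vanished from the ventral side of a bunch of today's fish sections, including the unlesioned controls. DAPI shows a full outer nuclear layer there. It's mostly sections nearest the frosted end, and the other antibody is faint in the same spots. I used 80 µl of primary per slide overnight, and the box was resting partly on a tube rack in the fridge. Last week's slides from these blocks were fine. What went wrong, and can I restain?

Most likely the tilted box drained the primary away from the frosted end, leaving those section edges uncovered. Two antibodies failing together over intact nuclei fits that, and 80 µl leaves little margin.

Restaining is worth trying:

- Soak off the coverslips in PBS without prying, wash three times and reblock for an hour.
- Dry the glass around the sections, redraw the hydrophobic barrier and apply 200 to 300 µl of both primaries. If antibody is scarce, use 120 µl under Parafilm.
- Incubate overnight in a humid box, flat on the shelf, then repeat the secondaries.

Check coverage once the box is in the fridge. Tissue that dried may stay patchy or develop high background, so use spare sections if that happens, and for any intensity measurements.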